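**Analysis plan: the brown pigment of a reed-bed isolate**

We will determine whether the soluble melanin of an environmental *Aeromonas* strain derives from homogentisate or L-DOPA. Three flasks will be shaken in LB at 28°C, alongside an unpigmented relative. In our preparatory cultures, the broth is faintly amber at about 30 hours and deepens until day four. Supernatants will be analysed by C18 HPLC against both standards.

The primary sample will be drawn from each flask as soon as amber is visible, then cleared, acidified and frozen. We will not wait for stronger colour, because free homogentisate can be largely spent half a day later, with most darkening still ahead. Since evidence for this window comes chiefly from one strain, we will also sample every six hours from 18 to 42 hours.

Homogentisate will be measured at 290 nm and confirmed by spiking. Its absence from later samples will not count against pyomelanin, and L-DOPA alone will not establish DOPA-melanin.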